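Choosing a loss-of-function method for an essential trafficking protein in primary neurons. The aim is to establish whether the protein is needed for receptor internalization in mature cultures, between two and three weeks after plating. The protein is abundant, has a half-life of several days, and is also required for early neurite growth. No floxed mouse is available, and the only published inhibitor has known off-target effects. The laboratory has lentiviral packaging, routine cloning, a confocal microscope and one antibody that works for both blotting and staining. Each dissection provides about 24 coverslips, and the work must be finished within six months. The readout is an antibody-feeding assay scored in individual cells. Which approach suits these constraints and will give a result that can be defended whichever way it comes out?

I would use lentiviral shRNA with a rescue, delivered after early neurite growth.

1. Clone three or four hairpins into a GFP vector and keep the two best by blot, aiming for 90% depletion or more.
2. Infect around day 7 and assay at days 18 to 21, allowing for slow turnover.
3. Use four coverslips each for nontargeting control, both hairpins and shRNA-resistant rescue, leaving eight for blots and assay controls. Repeat across at least three dissections.
4. Stain for the protein in the cells you score, blinded, and check morphology and surface receptor levels.

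Rescue makes a defect credible. A negative result needs deep depletion and a known internalization block, such as dominant-negative dynamin, and still cannot exclude residual protein sufficing. Even blocked transferrin uptake does not prove sufficient depletion, because another cargo may need less protein. Such thresholds are uncertain, so plot internalization against residual staining per cell. Clone CRISPR guides alongside as a fallback for incomplete knockdown.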